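Have you ever wondered where a wrong assumption goes during a fit? Chemists often describe pollutant uptake by plastic with one exponential starting at zero. A rapid early surge then ends up in the rate constant, inflating it unequally for different plastics and sometimes reversing their order.

Protein spectroscopists often assign one signal decay rate to both free and peptide-bound protein. If the complex's signal fades faster, the discrepancy emerges as too little complex, and affinity is underestimated. The error goes wherever the fit has room for it. This brings me to your mice.

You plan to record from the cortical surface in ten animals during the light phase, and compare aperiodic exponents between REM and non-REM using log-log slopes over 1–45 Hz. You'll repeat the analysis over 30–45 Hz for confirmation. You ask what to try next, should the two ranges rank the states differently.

Both analyses insist on straightness, leaving any curvature to distort the estimates. A bend would be your early surge or faster decay, and slope would take the strain. The state with the lower bend would look steeper over the broad range, while the narrow range would be less affected. More mice would not cure that. The spectroscopists need a separate titration to repair their fit, but you can estimate the bend from the same spectra.

In human intracranial recordings, exploratory evidence suggests that neither slope ranking survives fitting this knee: N2, N3 and REM have much the same exponent, and knee frequency carries the difference. Mice may differ, so fit log10 P = b − log10(k + f^χ) over 1–45 Hz and compare it with the line by BIC in each state. If it wins, with knees inside that range, lead with knee frequency, k^(1/χ), and test χ for equivalence.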